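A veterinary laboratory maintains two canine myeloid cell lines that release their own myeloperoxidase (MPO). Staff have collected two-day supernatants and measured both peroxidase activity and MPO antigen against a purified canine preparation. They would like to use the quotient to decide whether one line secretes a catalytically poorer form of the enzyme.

Let T be total secreted MPO, s its intrinsic specific activity, and f the fraction escaping irreversible inactivation by hydrogen peroxide from cells and illuminated medium. The ELISA reports T, whereas activity reports s × f × T. Their quotient is therefore s × f. Since f varies by line, the quotient cannot rank s.

To isolate s, drive f toward one during culture, when the damage occurs. Grow the cells away from light in complete medium with catalase, replaced daily. Titrate from around 0.5 µM to a shared dose where both quotients plateau. Harvest with another 50 nM catalase and 1 mM PMSF, clarify, and freeze at −80°C.

Catalase would also remove the assay's peroxide, so immobilize MPO with an antibody recognizing the canine protein and wash before developing with TMB. Measure T in separate wells against the same standard, then calculate 100 × active / total.

Only a difference surviving saturating catalase points to s. Evidence covers few lines, so run unsupplemented cultures alongside to check for rescue in these cells.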